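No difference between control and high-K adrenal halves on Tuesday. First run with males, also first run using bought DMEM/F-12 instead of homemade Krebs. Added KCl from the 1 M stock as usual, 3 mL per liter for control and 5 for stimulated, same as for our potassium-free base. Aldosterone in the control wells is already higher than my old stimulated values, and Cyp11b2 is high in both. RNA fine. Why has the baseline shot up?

Your controls are almost certainly being stimulated by potassium. Standard DMEM/F-12 already contains about 4.2 mM, so your usual additions gave roughly 7.2 and 9.2 mM instead of 3 and 5. Your control is therefore well above your old stimulated condition, and both halves are probably near the top of their response, which explains the high aldosterone and Cyp11b2.

The simplest fix is to return to your potassium-free Krebs base with the usual additions. If you want to keep DMEM/F-12, use it without added KCl for the control and add about 4 mL of 1 M stock per liter for roughly 8 mM. Expect a higher baseline than you had at 3 mM. Reproducing 3 versus 5 mM in that medium would require a custom potassium-free formulation.

To confirm, check the formulation sheet or put leftover medium through an electrolyte analyzer. Sex is an unlikely explanation for a jump this large, but you can test it by running male halves at 3 and 5 mM in Krebs, with the other gland in the corrected DMEM/F-12. Include females as positive controls, because male mouse tissue may not raise Cyp11b2 after a short step to 5 mM even in the right medium, and return to females if only they respond. If the baseline stays very high only in DMEM/F-12, assay unused medium for aldosterone background, especially if you add serum.

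Record Tuesday's run as 7.2 versus 9.2 mM, and leave it out of any comparison between sexes.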